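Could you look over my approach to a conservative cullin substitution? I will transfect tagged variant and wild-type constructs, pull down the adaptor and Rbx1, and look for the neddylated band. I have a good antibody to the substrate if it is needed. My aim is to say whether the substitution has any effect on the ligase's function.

Use that antibody, because an intact ligase can still fail. In cultured cells, CUL3 E358Q passes your checks without lowering EWS–FLI1. To learn whether yours fails too, titrate both constructs to matched, nonsaturating levels beside empty vector, omit proteasome inhibitor, and make sure wild type clearly reduces the substrate. Compare adaptor–substrate binding at equal substrate input as well. If a line carries your variant, its response to ligase depletion offers supporting evidence. Trust abundance most, since it covers both capture and ubiquitin transfer, and call the variant functional for this substrate only if it keeps pace with wild type.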